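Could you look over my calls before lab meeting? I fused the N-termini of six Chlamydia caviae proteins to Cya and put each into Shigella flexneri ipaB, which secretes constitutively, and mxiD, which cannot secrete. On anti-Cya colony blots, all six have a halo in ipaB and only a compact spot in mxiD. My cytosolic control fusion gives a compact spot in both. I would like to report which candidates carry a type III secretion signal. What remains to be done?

You can write these up now. Colony blots mislead when a missing halo is read as a missing signal, because plates overlook many secreted fusions. Any such candidate needs a liquid-culture test, with its supernatant band weighed against expression. All six of yours made halos in ipaB alone, which is enough to establish secretion, so none needs retesting. Record each as "signal", cite the colony blot, and show the mxiD and cytosolic controls alongside. State that Shigella recognizes these signals, since delivery into host cells would need separate evidence.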